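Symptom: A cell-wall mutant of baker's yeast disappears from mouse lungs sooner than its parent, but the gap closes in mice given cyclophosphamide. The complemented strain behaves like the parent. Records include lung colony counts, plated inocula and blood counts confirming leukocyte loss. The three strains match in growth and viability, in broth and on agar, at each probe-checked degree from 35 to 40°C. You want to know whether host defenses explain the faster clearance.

Test whether the drug helps the mutant more than it helps the parent. Within each treatment group, subtract the mutant's mean log10 burden from the parent's. Then fit log10 burden against strain, treatment and their interaction, and report the change in deficit with its confidence interval.

This comparison can mislead when a mutant has been checked only at 37°C. Healthy mice approach 38°C at night, and cyclophosphamide can cool them by about a degree, which may rescue a heat-sensitive strain. Your strains, however, grow and survive alike from 35 to 40°C, covering both cooled and active animals. Cooling offers this mutant no special relief, so a warmed group is unnecessary.

Proceed with the standard interpretation. A clearly smaller deficit under treatment, together with complementation and confirmed leukocyte loss, supports greater susceptibility to host defenses. Because cyclophosphamide acts broadly, the result does not identify a cell type. Follow up with targeted depletion if you need to name one.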